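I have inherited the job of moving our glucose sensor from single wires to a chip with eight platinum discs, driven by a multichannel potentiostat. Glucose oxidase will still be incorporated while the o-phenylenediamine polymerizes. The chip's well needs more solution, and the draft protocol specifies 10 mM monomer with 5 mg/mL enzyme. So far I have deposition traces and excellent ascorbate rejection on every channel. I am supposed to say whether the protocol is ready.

Nothing I have measured tells me whether these discs hold working enzyme. Dilute monomer can seal perfectly well yet yield a small fraction of the attainable glucose current, however enzyme-rich the mixture looks. I will coat another chip using 300 mM monomer, where 1 mg/mL enzyme should suffice, and calibrate both with glucose. The trend is not consistent across labs and could differ on discs, so I need that comparison. I will approve whichever recipe gives less ascorbate current per unit of glucose current, testing each at 1 mM.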